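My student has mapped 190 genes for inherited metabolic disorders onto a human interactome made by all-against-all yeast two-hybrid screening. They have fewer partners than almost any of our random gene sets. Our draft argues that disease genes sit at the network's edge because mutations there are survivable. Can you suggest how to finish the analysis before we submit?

First ask whether comparable metabolic genes without disease links are equally peripheral. Metabolism is sparsely connected in its own right, even in systematic screens.

Start with an equally large random set of annotated non-disease genes. For each broad biological process, square the difference between the two sets' gene counts, then add these up. Swap genes at random, retaining only improvements, until the total stops falling. Separate quotas fail because annotations overlap. Repeat for 1,000 sets and compare degrees. If the gap closes, functional composition could explain your finding.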